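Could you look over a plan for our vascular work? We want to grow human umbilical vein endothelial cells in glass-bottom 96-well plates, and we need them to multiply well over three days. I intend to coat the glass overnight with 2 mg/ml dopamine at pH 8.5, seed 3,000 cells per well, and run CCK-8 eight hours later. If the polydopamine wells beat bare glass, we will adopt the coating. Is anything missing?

Read at about 6, 24 and 72 hours, measuring cell number as well as CCK-8 against bare glass. On plastic, heavy polydopamine makes human mesenchymal stem cells attach more firmly but divide more slowly, so their signal leads for about 12 hours and trails at 24–72 hours. The decrease extends to endothelial cells and glass, and eight hours is too early to catch it. Results differ between labs, so check your own plates.

Seed bare, heavily coated and lightly coated wells together, with a set for each time. For the light coating, work toward 0.1 mg/ml or half an hour. Subtract matching cell-free blanks, divide by bare glass at the same time, and estimate cell number from DNA content.

If signal and number both end lower, confirm slower division with EdU and a dead-cell stain. Lower signal alone calls for a look at interference or metabolism, and no drop in either means the deficit doesn't apply.

Since you need growth, make the light coating your default, and graft collagen onto any heavy layer you keep.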